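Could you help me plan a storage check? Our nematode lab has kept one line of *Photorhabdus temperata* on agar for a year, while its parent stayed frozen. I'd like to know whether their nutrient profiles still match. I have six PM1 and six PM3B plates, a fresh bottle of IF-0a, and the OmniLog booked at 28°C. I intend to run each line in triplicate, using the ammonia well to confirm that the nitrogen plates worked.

Your lines could appear to match simply because neither responds. IF-0a reportedly suppresses growth and respiration in *Photorhabdus*, so plan around ammonium-free M9 salts.

1. Test the fluid first, because the limited evidence comes from other species in the genus. Give both M9 and IF-0a 20 mM D-mannose and 0.05% w/v Casamino Acids, with equal dye and cells. Paler IF-0a wells point to inhibition, which varying supplements alone could disguise as a nutritional need.
2. For the M9, use 22 mM KH₂PO₄, 12.5 mM Na₂HPO₄, 8.5 mM NaCl, 2 mM MgSO₄ and 0.1 mM CaCl₂, sterile and at pH 6.8, with 1× Dye Mix A.
3. In the main run, give PM1 only the Casamino Acids and PM3B only the mannose.
4. Check glutamine or glutamate as your positive control. Ammonia is unsuitable because tested *Photorhabdus* strains cannot use inorganic nitrogen.
5. Dilute cells at 85% transmittance a hundredfold, dispense 100 µL per well, and record for 48 hours.

Score each line against its own negative controls before comparing the profiles.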